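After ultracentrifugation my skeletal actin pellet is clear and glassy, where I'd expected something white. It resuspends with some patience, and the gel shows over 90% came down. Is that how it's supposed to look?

Yes, that's exactly how F-actin should look. Clean pellets are clear, glassy and slow to resuspend, because the thin filaments scatter little light and tangle into a gel. Over 90% sedimenting is also what you'd expect from healthy actin. An opaque white pellet would be more suggestive of aggregated protein.

To make resuspension easier next time:

1. Mark the outer side of the tube before spinning so you can find the pellet.
2. Cover it with buffer and let it soften on ice for an hour or so.
3. Pipette with a cut tip or homogenize gently, avoiding foam.

Use F-buffer if you want filaments, and keep them on ice. For monomers, resuspend in G-buffer, dialyse cold for two to three days with several changes, then spin at 100,000 × g for an hour or two and keep the supernatant.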